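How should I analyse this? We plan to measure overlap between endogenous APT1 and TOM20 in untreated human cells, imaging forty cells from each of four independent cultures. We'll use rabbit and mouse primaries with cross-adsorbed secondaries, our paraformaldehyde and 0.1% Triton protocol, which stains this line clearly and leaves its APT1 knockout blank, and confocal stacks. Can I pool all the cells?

Secondary cross-reaction is the usual fear with overlap, but separate hosts and cross-adsorbed reagents address it.

Mapping a fixed protein with one antibody can also fail if its site is sealed off, making it seem absent. That probably explains why endogenous APT1 sometimes won't stain until permeabilization is replaced by denaturation: 5% SDS in Tris-EDTA, pH 9.0, for 30 minutes, then 95°C for 5 minutes. The resulting signal is mainly mitochondrial, while the familiar Golgi and plasma membrane picture apparently reflects fluorescent tagging.

Labs have mixed results here, so each should check its staining genetically. Your clear signal and blank knockout are that check, and retrieval is unnecessary when ordinary staining passes it.

Keep your Triton protocol. Calculate background-corrected overlap for each cell and average within each culture. Report the four culture means and their spread, with n = 4.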